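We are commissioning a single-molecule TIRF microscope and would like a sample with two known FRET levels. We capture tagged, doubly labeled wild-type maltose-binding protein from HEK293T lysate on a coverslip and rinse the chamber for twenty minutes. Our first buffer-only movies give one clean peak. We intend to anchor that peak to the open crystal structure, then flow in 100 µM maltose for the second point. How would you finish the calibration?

Remake the standard with the W340A mutation before anchoring any peak. Wild-type protein from these cells can remain closed after thorough washing and even ion exchange, probably because it holds a cellular ligand. Your rinse would remove maltose, but a different ligand need not leave as easily. A uniformly closed population also gives one clean peak, so your anchor could be wrong by the entire conformational change.

Next, raise the maltose to 10 mM. The weakened pocket has a Kd near 280 µM, and fractional occupancy is [L]/(Kd + [L]). Your planned 100 µM would occupy about a quarter of the molecules, whereas 10 mM occupies about 97%. Run a concentration series to verify saturation.

Prepare a pair spanning the cleft and another behind the hinge. Sugar should raise the efficiency of the first and lower that of the second, by roughly what the structures predict. Only then assign the open level.

Support for this carryover is limited, so add maltose to your present chamber too. If that protein switches fully, you can keep it.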